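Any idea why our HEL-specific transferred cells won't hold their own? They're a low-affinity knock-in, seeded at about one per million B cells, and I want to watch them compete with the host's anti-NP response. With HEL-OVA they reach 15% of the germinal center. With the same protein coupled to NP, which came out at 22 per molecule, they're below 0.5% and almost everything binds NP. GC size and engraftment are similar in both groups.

I suspect the coupling has damaged the epitope your cells recognize. Activated NP esters modify lysines, and 22 per molecule could cover much of HEL-OVA's supply. If your knock-in is HyHEL-10-derived, its epitope includes lysines, and a low-affinity interaction has little binding to spare. The other likely contributor is real competition, since dense NP gives the much more numerous host precursors a large avidity advantage.

To tell them apart, incubate naive knock-in cells with titrations of HEL-OVA and NP-HEL-OVA and compare CD86 or CD69 induction overnight. A competition ELISA with the knock-in antibody also works. A large loss of potency means epitope damage, while similar curves point to competition.

For damage, couple NP to OVA first and then attach unmodified HEL, keeping the NP light enough to leave lysines for crosslinking. For competition, pilot about 2, 5 and 10 NP per molecule at a constant protein dose, with mock-coupled HEL-OVA as the control. I'd combine both fixes and choose the ratio that leaves your cells at several percent of the GC.

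If they still lose, raise the precursor frequency to 10 or 100 per million, or use a higher-affinity HEL variant if available. Mixing HEL-OVA with separate NP-OVA is a quick alternative that lets you tune each dose, though the cells then compete for shared help without competing for the same antigen.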